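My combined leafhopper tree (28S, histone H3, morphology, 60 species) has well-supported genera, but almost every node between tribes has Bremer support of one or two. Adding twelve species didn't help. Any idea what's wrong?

Probably nothing is wrong with the analysis. Many leafhopper tribes appear to have diverged in quick succession, and some relationships remain difficult even with hundreds of loci. Conserved 28S and H3 amino acids change too little to record those short intervals, while loops and third positions get overwritten. More species won't supply the missing characters.

Two fixable causes are worth checking. A few unstable taxa, often those missing a gene, can lower Bremer values along the whole backbone. Look for them with TNT's pruned consensus or RogueNaRok, and see whether support rises without them. The other is conflict between datasets, so analyze each separately and calculate partitioned Bremer support. Values near zero throughout mean weak signal, whereas large opposing values mean conflict. In that case, check for misidentified sequences, doubtful 28S alignment and convergent morphological characters.

Also run 1,000 jackknife replicates and a partitioned likelihood analysis, since Bremer values have no absolute scale and a short, uncontradicted branch can still be credible.

If the signal is simply weak, spend the next budget on loci for two or three species per tribe. Anchored enrichment or ultraconserved elements offer the best chance, and your existing extracts may do. Genome skimming for mitogenomes is cheaper but less decisive at depth. Meanwhile, the supported genera are publishable with the backbone shown as unresolved.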